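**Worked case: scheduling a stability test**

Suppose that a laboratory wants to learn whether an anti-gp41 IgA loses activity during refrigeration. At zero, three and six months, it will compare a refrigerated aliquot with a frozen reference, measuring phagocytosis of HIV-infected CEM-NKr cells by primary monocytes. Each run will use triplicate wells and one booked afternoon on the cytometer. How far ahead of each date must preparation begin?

The calendar rests on an assumption that the effector can enclose a cell larger than itself. Where enclosure fails, the readout stops responding to antibody quality, and a loss of activity cannot be seen because there was no signal to lose.

Monocytes can show no measurable uptake of antibody-coated CEM-NKr cells, probably because the targets are too big. Fresh and deteriorated IgA would then give matching curves, which might be mistaken for stability. The baseline date would also have passed.

The schedule should therefore be built around the smaller primary CD4+ T cells. Allow 48 hours for phytohemagglutinin activation and three to four days after infection, so that purification begins five to six days before each booking. Cultures with 10–40% p24-positive cells are adequate. Since laboratories report mixed results, add a pilot before month zero, comparing both targets with 0.05–1 µg/mL reference IgA and an irrelevant control. Adopt the line only if it performs comparably, and choose test doses below the plateau, where lost potency should show.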